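# Measuring ciliary clearance in mouse large airways

## Breathing can hide ciliary failure

Anesthetized, breathing mice with immotile cilia clear a small liquid tracer deposit at about 80% of the normal rate. Mice stripped of ciliated cells clear at about half the normal rate. Live imaging can therefore make complete ciliary failure look partial or mild. Immediately after euthanasia, both clear essentially nothing, while normal mice keep most of their clearance. Results differ between labs, so check for this masking in your own setup.

Clearance without working cilia depends on breathing, and airflow at breathing speeds moves mucus in culture. Faster airflow during exhalation may explain the net outward movement in mice, but this has not been shown. Breathing might also move a droplet more readily than native mucus, so the masking could depend on tracer delivery.

Do not subtract the live cilia-defective rate as background. Breathing adds little when cilia work, so subtraction underestimates ciliary transport.

## Imaging after euthanasia

1. Euthanize mice aged 8–12 weeks by ketamine/xylazine overdose just before delivering tracer. Keep the body at 37°C and place subcutaneous alignment markers.
2. Slowly deposit tracer at a consistent site near the tracheal bifurcation. A workable dose is 150 nL of technetium-99m sulfur colloid (about 10 µCi) through PE-10 tubing.
3. Start gamma imaging within about 30 seconds and record for 15 minutes, excluding the stomach.
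4. Calculate percent cleared as 100 × (1 − remaining counts/initial counts). Compare the slope over the first five minutes with that of matched, euthanized controls.

## When to keep mice breathing

Live imaging is right for measuring total clearance. Standardize anesthetic and posture, and record breathing rate, because clearance in mice stripped of ciliated cells rises with breathing rate and is faster head-down than head-up. Isoflurane at 3% slows breathing more than ketamine/xylazine (75/30 mg/kg).

Breathing-dependent clearance also occurs in newborn mice and ferrets. Masking is not established for partial ciliary defects, aerosol tracers or mice with concentrated mucus, although airflow barely moves very concentrated mucus in culture.

## Testing for masking in your setup

Pilot normal and known cilia-defective mice, breathing and euthanized. If defective mice barely clear alive, image live. If they clear after death, investigate droplet spread or residual beating. If euthanized controls slow sharply, correct cooling, delay or cannula injury, abandoning postmortem imaging if slowing persists. Otherwise, or without a pilot, image immediately after euthanasia.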